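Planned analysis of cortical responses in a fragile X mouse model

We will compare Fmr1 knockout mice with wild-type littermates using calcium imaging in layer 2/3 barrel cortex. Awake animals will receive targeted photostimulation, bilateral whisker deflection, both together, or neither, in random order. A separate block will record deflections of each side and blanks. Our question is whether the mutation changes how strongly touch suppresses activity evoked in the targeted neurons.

The outcome will be the deficit D = P + S − C, where P is the mean photostimulation response, S the sensory response and C the response to both. Genotypes will be compared within tuning classes, with sessions nested in animals.

This matters because normal suppression is selective. In wild types, we expect D near zero for well-driven neurons favouring the contralateral whiskers, and near 0.1 ΔF/F for untuned neurons and those favouring the other side. Full summation in a knockout's driven cells would therefore be no evidence of impaired inhibition. Pooling could also create a genotype difference merely through different proportions of driven targets.

The separate block will define classes. Side-versus-side ROC area will give preference, and stimulus-versus-blank area, doubled and reduced by one, will give responsiveness. The primary contrast will use untuned and ipsilateral-preferring cells.

These expectations have limited support and may not extend to knockouts, so we will plot D against responsiveness for each genotype. Additive fluorescence will not be interpreted as proof that a cell receives no inhibition.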